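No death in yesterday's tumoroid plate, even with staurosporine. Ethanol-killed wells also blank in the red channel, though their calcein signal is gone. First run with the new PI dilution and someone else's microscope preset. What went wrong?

PI detection failed, most likely because of the preset. The ethanol wells lost calcein and should be bright red, so you can't yet say whether anything else died.

Image an ethanol well with 535 or 561 nm excitation and emission around 600 to 650 nm, increasing the exposure. If red nuclei appear, reimage the plate with those settings.

If it stays blank, suspect the dilution. Add fresh PI from stock to about 2 to 5 µg/mL final, wait 30 minutes and look again. If that works, restain the plate. Otherwise, try another stock or microscope.

Yesterday's calcein images may still show whether staurosporine worked, but repeat the plate for reportable numbers, since the timepoint has passed.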